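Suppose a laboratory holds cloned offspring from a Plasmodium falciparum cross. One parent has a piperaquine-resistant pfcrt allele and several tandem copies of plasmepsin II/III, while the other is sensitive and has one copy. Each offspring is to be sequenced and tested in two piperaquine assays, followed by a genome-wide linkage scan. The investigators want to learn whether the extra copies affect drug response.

**1. Would a peak at pfcrt alone show that the extra copies do nothing?**

No. The scan tests markers, and offspring bearing the amplified parent's markers have anywhere from one copy to several, often fewer than that parent. Extra copies do lower piperaquine sensitivity on a resistant pfcrt background, yet a scan can overlook them. The weakened marker is a likely explanation, although small scans also miss stable loci with modest or background-dependent effects.

**2. What should the investigators measure, and how much signal does the marker keep?**

They need a copy count for every offspring assayed. They should divide read depth over the repeat unit by depth over single-copy flanking sequence, or use quantitative PCR, and then plot the counts by flanking haplotype. If each copy adds the same effect, the marker keeps this fraction of the parental effect:

f = (difference in mean copies between offspring haplotype classes) / (difference in copies between parents)

The number of offspring needed grows roughly as 1/f². If f were one half, a marker test would need about four times as many.

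**3. How should they test the effect and interpret an absent peak?**

The essential step is to regress drug response on measured copies within each pfcrt genotype. They should first tabulate copies by genotype to find poorly represented combinations, and then report each slope with its confidence interval. Each assay needs its own analysis, because the background showing an association differs between readouts.

Finally, they should test the flanking marker and the copy count in turn, using the scan's model and genome-wide threshold. If copies fit clearly better and pass while the marker fails, they should attribute the absent peak to the mismatch. If neither passes, they should leave its cause open and base their statement about dosage on the within-genotype slopes and intervals.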